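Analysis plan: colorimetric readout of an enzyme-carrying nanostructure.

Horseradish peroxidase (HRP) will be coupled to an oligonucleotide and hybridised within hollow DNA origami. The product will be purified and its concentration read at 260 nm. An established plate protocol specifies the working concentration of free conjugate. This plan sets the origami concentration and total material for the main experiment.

Quantities will be fixed only after activity per origami has been measured against free conjugate in the intended buffer and substrate.

Equal molarity is an unreliable guide, because absorbance includes unoccupied structures and confinement may alter catalysis. At pH 5, open tubes can be about fivefold less active with oPD, and weaker still with TMB, even with four capture strands. How much of that reflects occupancy is unknown. Conversely, HRP in well-loaded closed cages can approach ten times free turnover with ABTS at pH 7.5. Findings vary between laboratories and the reason is untested, so neither outcome will be assumed.

1. We will prepare independent loadings using several capture strands, since relying on one can cost roughly two thirds of the rate.
2. Origami without capture strands will undergo identical loading and purification. This will expose residual free enzyme, a trace of which can dominate the signal.
3. The pilot will cover 0.1, 0.3, 1, 5, 10, 20 and 40 times the reference concentration. The free reference will contain empty, non-capturing origami, with pH, salts and solvent matched.
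4. From blank-corrected initial slopes, we will calculate for each loading r = (rate per mole of origami) / (rate per mole of free conjugate).
5. The working concentration will be the reference concentration divided by r. No occupancy correction will follow, because r already includes it. Extra substrate is unlikely to repair a shortfall, as Michaelis constants shift moderately at most.
6. We will confirm adequate colour at the scheduled reading time.
7. Picomoles required will equal nM × µL per well × wells / 1000. We will add pilots and repeats, then divide by purification recovery to size the scaffold order.

If purchasing must precede the pilot, a downside budget could allow five times the reference concentration for oPD, or an unmeasured allowance of 10–20 times for TMB. Our measured ratio will replace either figure.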